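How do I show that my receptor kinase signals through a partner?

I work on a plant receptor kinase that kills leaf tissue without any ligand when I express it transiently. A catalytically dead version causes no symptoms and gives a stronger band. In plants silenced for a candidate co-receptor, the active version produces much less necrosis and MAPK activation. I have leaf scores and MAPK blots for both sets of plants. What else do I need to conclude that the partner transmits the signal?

You need to know how much receptor the silenced plants contain. Your strong kinase-dead band suggests that a quiet receptor accumulates, but a partner can support accumulation independently of catalysis. Removing it can lower receptor levels, as BAK1/SERK3 silencing does for SOBIR1. A shortage of receptor could explain both of your readouts.

1. Express the receptor with P19 in silenced and control plants, and harvest before collapse, at about 40 hours. Immunoprecipitate from equal total protein and compare the bands. If abundance falls, the knockdown result is confounded. If it holds or rises, this concern does not apply.
2. In unsilenced plants, co-express the receptor with a neutral control, the wild-type partner or a dominant-negative variant that competes with the native protein. For BAK1, use untagged D416N (kinase-dead) and C408Y (impaired in immunity but largely kinase-active). Start at OD600 0.5 per construct and 1 for P19.
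3. Immunoprecipitate the receptor and stain the gel with Pro-Q Diamond, followed by Sypro Ruby. Divide the receptor's Pro-Q intensity by its Sypro intensity and set the neutral control to 100%. Your kinase-dead receptor shows the background.
4. Confirm that receptor amounts are comparable, adjusting the inoculum if necessary. Less necrosis and less phosphorylation per unit of receptor than with the wild-type partner support a signalling role.
5. Try the variants on a ligand-triggered response, such as Cf-4 with Avr4, to see whether the requirement goes beyond autoactivity.

A positive result establishes neither direct transphosphorylation nor the order of events. A weaker band also does not prove destabilisation, because silenced plants may express transgenes poorly. Check receptor transcripts and an unrelated membrane protein, and remember that silencing can hit related genes. The evidence for the drop comes from one overexpressed receptor in one host, so measure the direction for your own pair.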